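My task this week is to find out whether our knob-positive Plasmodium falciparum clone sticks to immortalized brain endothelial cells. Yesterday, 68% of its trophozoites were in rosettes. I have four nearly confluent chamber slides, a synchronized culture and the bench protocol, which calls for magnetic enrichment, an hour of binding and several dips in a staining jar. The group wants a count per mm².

With this much rosetting, enrichment would give me clumps of parasites stuck to each other. I will instead add the unpurified culture at ring stage, without heparin, and let it mature overnight, so the cells touch endothelium before gathering partners. Their hold will be weak enough for jar dipping to break it. To shed unbound cells, I will leave each slide inverted on spacers in warm, bicarbonate-free RPMI for half an hour. Others report uneven success, so I need to check both starting stages alongside known binders and nonbinders, all washed alike.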